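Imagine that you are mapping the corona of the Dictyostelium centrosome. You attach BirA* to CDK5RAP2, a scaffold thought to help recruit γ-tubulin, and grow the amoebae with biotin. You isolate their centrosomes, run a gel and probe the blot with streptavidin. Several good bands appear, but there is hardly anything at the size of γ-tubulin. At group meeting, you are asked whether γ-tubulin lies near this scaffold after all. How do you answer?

Put the ligase on γ-tubulin and look from the other side. It is tempting to translate a blank space into a long distance, but the enzyme also needs a target that it can modify, and proteins differ greatly in that respect.

Check that your new fusion reaches the centrosome, and run a ligase-only control to identify background. Then divide one wide blot into strips for streptavidin and antibodies, and reassemble it so that you can distinguish being present from being labeled.

What should you expect? CDK5RAP2 will be prominent, the fusion weak, and native γ-tubulin essentially invisible to streptavidin. Think about that. Nothing is closer to the enzyme than the bait, yet its neighbor outshines it. This combination points to a poor biotin acceptor and explains your first blot. One clear, specific direction is enough to support proximity, whereas two blanks would have left you undecided.

We know this pattern only qualitatively, and its chemical cause is untested. With another protein or species, do the swap before assuming the same explanation.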